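Glance at a yeast mutant whose peroxisomes fill normally with fluorescent cargo, and you might declare its import machinery sound. You could be wrong. The cell has far more of the carrier Pex7 than it needs, and reducing that surplus can uncover a severe defect. When a fraction of capacity does the whole job, the finished job conceals the damage.

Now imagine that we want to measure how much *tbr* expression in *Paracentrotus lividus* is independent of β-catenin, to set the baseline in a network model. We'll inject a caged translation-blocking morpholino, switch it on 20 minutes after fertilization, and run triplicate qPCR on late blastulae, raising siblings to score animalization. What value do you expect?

Notice that we, too, leave a fraction working. Protein from the translation burst at fertilization survives the block, and it supports transcription as the spare carrier supports import. Our baseline will come out far too high, and the model will lose a real connection.

You should expect a value within about twofold of controls, even with thoroughly animalized siblings. Yeast couldn't tell you that number. It is a fact about this urchin that skeletogenic genes depend on β-catenin yet need only some 20 minutes of its translation to switch on. So activate the morpholino before fertilization, confirm that it silences a target-site reporter, and take your baseline from those embryos.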